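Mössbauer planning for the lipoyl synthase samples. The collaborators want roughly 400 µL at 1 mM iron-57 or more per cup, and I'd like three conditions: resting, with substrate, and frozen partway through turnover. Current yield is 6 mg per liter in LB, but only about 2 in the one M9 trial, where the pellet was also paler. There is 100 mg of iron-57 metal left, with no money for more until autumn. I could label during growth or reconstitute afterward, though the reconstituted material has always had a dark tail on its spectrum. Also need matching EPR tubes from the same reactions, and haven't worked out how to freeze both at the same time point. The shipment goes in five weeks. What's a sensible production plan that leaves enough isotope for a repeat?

I'd label during growth and accept the low M9 yield. Your dark tail probably represents iron sulfide aggregates, which would complicate the Mössbauer fits, and medium is cheap.

With two [4Fe-4S] clusters, 300 µM protein gives 2.4 mM iron, leaving room for incomplete loading. Three 700 µL reactions, each supplying a cup and an EPR tube, need about 25 mg of a 40 kDa protein. Plan on 16 L with 2 mg iron-57 per liter (35 µM), which uses 32 mg. Dissolve only 45 mg, in warm HCl in a hood, leaving 55 mg for the repeat.

Spend week one on pilots with ordinary iron at that concentration, since the pale pellet could mean either less expression or poorer loading. Coexpress the isc operon, add about 200 µM cysteine at induction, and express overnight at 18 °C with gentle shaking. Purify anaerobically and check activity and iron content, aiming for seven to eight irons per protein. If loading stays low, top up only the deficit with iron and sulfide, then gel filter. Use iron-57 for any top-up of the labeled batch.

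In week two, use pilot protein for an acid-quenched LC-MS time course at the intended concentration and temperature. About one equivalent of SAM, with octanoyl substrate and reductant, favors accumulation of the monothiolated intermediate. Choose a point on its plateau so that a few seconds won't matter. Grow and purify in week three, freeze samples in week four, and keep week five spare.

For matched samples, start one reaction, immediately split it between cup and tube, and hold both at the same temperature. Have two people freeze them anaerobically on the same count, and acid-quench the remainder for LC-MS. Rehearse with buffer in your collaborators' cups, freezing tubes from the bottom up to avoid cracks. You only need rapid freeze-quench if the intermediate lasts seconds. Check the EPR before committing the cups to the dry shipper.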